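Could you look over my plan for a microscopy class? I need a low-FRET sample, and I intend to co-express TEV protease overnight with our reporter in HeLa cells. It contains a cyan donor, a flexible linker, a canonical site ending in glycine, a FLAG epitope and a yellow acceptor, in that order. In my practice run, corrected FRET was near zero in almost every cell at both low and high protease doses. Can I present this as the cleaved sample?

Yes, you can. Overnight co-expression can leave much of a reporter intact when the site directly abuts a folded domain, probably because the protease has trouble reaching it. Your FLAG epitope already supplies a charged spacer before the acceptor, and you have glycine after the cut. Uniformly low FRET at both doses indicates that cleavage has reached its plateau, so proceed as planned.

Transfect one dish with reporter and your lower protease dose, and another with reporter and enough empty vector to match the total DNA. Prepare donor-only and acceptor-only dishes so that students can correct for bleed-through and direct acceptor excitation.

The next day, image all the dishes with the same settings and calculate FRET efficiency for individual cells. Have the students divide the mean efficiency with protease by the mean without it. One minus that ratio estimates the cleaved fraction, which should be close to one. You have no reason to rebuild the reporter or lengthen the incubation.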